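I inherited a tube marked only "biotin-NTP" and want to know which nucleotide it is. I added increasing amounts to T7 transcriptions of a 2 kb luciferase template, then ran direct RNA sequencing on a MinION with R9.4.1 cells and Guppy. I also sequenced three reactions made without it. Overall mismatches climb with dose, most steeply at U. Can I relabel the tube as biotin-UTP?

**Best answer:** You could end up writing UTP on a tube of CTP. With this pore and caller, U is the most error-prone base, and biotinylated C also raises overall mismatches mainly there.

For each position, take mismatches / (matches + mismatches) and subtract its average in your three plain reactions. Sort the well-covered sites, then compare base composition in the highest 5%, the lowest 5% and the entire transcript. The base overrepresented in the highest group is your likely nucleotide. This has had limited validation, so run known biotin-CTP alongside it.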